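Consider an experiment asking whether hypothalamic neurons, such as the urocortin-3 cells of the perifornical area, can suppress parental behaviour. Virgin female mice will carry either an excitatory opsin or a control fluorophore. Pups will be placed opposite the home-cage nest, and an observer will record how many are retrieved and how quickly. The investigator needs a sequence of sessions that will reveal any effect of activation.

The customary sequence begins with a laser-off baseline, but that one session can conceal a real effect. With urocortin-3 cell-body activation, females that first meet pups unstimulated continue to retrieve promptly, probably because they have learned parenting that stimulation cannot override. Other circuits need checking, though stimulating first remains the best bet. Habituate animals to the room and tether without pups, and omit screening. Then stimulate during the first encounter, following a workable ON, OFF, ON schedule in both groups. Judge the outcome by the group-by-session interaction, expecting the deficit mainly in the second ON session.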